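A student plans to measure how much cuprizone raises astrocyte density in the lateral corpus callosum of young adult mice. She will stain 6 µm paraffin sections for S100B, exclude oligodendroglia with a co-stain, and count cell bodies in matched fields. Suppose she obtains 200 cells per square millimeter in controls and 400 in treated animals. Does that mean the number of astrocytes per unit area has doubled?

A cell enters the count only if it is labeled. Let N be the true astrocyte density and c the fraction detected. With oligodendroglia excluded, the measured density is M = c × N. Therefore:

M(treated) / M(control) = [c(treated) / c(control)] × [N(treated) / N(control)].

Her ratio of two means a doubling only if c is equal in both groups. Cleaner segmentation cannot ensure this, because it acts only on labeled cells.

In thin paraffin sections of such mice, S100B can miss a third or more of lateral GFAP-positive cells, with or without cuprizone, although it labels nearly all at the midline. A gap in both groups need not be an equal gap, so c cannot simply be canceled or given a borrowed value.

She should co-stain about three mice per group for S100B, GFAP and DAPI, then score confirmed astrocyte bodies lacking S100B in blinded, identically acquired z-stacks, using the midline as a positive control. GFAP has its own unknown c, so its counts mean GFAP-positive cells. If S100B misses few in both groups, she can keep her ratio. If it misses many, or unequal shares, she should recount with GFAP.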